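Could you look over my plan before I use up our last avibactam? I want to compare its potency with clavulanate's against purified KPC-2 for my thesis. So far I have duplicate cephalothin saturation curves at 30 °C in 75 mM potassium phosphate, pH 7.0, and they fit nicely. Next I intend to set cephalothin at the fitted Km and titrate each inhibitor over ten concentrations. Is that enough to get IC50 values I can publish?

Change your buffer first. Phosphate binds KPC-2 competitively with a Ki around 7 mM, so at 75 mM expect both your Km and your IC50 values to be inflated severalfold, despite good fits.

Switch to pH 7.0 HEPES at 10 mM, containing 150 mM NaCl and 0.1 mg/mL BSA. Check for interference with cephalothin curves at 10, 50 and 100 mM buffer, using NaCl to keep ionic strength identical. A Km that increases while kcat stays flat means competition. Then titrate both inhibitors in the dilute HEPES, using your newly measured Km.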